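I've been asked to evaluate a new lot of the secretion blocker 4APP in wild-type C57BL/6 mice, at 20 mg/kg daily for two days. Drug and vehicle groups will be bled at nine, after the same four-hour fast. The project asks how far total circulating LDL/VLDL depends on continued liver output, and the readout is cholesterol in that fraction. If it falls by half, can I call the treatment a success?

Recent meals would be the usual concern with plasma lipids, but both groups fast alike. What catches my eye is that a bulk measurement will certify a depletion. That goes wrong when the real target is a modified fraction, whose share can grow as the bulk shrinks. With this very regimen, oxidation per unit of LDL can almost double, for reasons unknown, so halved cholesterol may conceal an unchanged amount of oxidized LDL per mL.

For that to mislead me, though, my claim would have to involve oxidized LDL. This project asks about total LDL/VLDL, and cholesterol is a suitable measure of that pool even if the remaining particles are more oxidized.

I'll run the ordinary cholesterol assay on equal plasma volumes and compare drug with vehicle. Given a clear halving, I'll record that the lot works and that it lowers LDL/VLDL cholesterol by about half.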